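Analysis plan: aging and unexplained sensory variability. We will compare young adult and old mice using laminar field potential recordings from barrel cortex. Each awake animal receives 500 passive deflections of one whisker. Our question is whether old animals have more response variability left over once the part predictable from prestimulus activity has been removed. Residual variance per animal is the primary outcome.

A hasty analysis would count predictable variation as noise. The standard 1–5 Hz synchronization band derives from anesthesia and may overlook roughly a third of what is predictable during waking. If that loss differs with age, it could create a false group difference.

We will therefore fit the band per recording:

1. We will reserve 30% of trials and represent onset-corrected layer 4 responses (0–25 ms) by two principal components.
2. Level will be the causally filtered mean over the final 10 prestimulus milliseconds, less the mean 1000–200 ms before onset.
3. Synchronization will be power(a–b Hz)/power(1–50 Hz) over two prestimulus seconds, with a = 1, 2 or 3 and b spanning 5–45.
4. Support vector machines will predict weight quintiles from both features, returning quintile means. Five-fold training cross-validation will determine the band.
5. Ages will be compared on test residuals, averaged per animal.

Because the benefit is unverified in old mice, each group will be checked for gains over 1–5 Hz exceeding two resampling standard errors, with shuffled controls. Bands will accompany all scores.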